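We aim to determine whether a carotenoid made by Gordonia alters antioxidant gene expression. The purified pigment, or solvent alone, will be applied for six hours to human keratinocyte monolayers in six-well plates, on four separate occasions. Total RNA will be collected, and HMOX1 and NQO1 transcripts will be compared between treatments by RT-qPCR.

The extraction is chosen according to the cells being lysed. When RNA must come from Gordonia or Rhodococcus themselves, steel-bead beating usually fails, and the dependable route is concentrated lysozyme followed by an RNA Solo column. Here Gordonia supplies only a purified compound. The RNA comes from human cells, which have no wall for lysozyme to digest and dissolve readily in TRIzol.

After removing the medium, we will add 1 mL of TRIzol per well, transfer the lysate to a tube and separate the phases with 0.2 mL of chloroform. RNA will be precipitated from the aqueous layer with 0.5 mL of isopropanol, washed in 75% ethanol and dissolved in RNase-free water. Following DNase treatment and an integrity check, equal amounts will be reverse transcribed, with enzyme-free controls in parallel.

Each target will be normalised to two validated reference genes. Treated and solvent ΔCq values will be paired by occasion, and fold changes reported with confidence intervals. All wells will be harvested by direct TRIzol lysis as usual.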